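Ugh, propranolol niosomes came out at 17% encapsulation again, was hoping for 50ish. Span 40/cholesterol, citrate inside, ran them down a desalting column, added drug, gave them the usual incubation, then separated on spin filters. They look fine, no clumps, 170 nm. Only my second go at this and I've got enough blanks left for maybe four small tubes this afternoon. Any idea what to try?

My bet is a weak pH gradient, either from citrate carrying through the column or from an outside buffer that is too weak or acidic. Check the pH of the blanks after adding drug. You want at least 7.5 outside and about 4 inside. If it's low, add HEPES to about 50 mM and adjust with dilute NaOH. If your usual incubation is warm, that can also drain the gradient from Span vesicles.

Then try these, with equal amounts of vesicles:

1. Repeat your usual conditions as the control.
2. Correct the outside pH to about 8 and incubate as usual.
3. Correct the pH and load at room temperature for 30 to 60 minutes. If that's already your usual, try just 10 minutes at 40 °C. Warmth speeds both uptake and leakage, and the balance for propranolol is uncertain.
4. Repeat tube 3 with a quarter of the drug, in case you're exceeding their capacity.

Whichever step gives the jump points to your problem. Cool any warm tubes before filtering, spin gently and don't let the filters run dry, which can release drug. Also put plain drug solution through a filter, which costs no blanks. Propranolol can stick, making entrapment look high if you calculate from the filtrate.

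If all four stay low, the blanks have probably lost their gradient. Make fresh ones with 300 mM citrate at pH 4 and 1:1 molar Span 40 to cholesterol, plus 10 mol% Solutol HS-15 to prevent clumping in acid, and load straight after desalting.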